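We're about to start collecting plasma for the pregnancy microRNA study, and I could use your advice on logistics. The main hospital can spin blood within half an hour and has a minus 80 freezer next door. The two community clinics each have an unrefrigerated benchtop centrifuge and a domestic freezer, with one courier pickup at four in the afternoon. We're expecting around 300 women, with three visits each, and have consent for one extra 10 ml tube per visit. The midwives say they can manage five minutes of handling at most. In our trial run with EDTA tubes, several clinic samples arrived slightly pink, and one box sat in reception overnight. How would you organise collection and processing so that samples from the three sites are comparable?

Use the clinics' best achievable protocol everywhere, hospital included. Draw EDTA blood with a 21 gauge needle, keep it upright at room temperature, and spin within an hour at 1,600 g for ten minutes, unrefrigerated. Midwives then transfer plasma into prelabelled tubes, staying 5 mm above the buffy coat, and freeze at minus 20.

Courier it on dry ice, with signed handover into the minus 80. Late samples wait frozen. Before extraction, spin everything at 16,000 g for ten minutes. Freezing ruptures residual platelets, so add a second spin beforehand if all sites can manage it.

Pink suggests haemolysis, which prompt separation should reduce. Record absorbance at 414 nm and processing times, and pilot ten volunteers per site, comparing miR-451a with miR-23a.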